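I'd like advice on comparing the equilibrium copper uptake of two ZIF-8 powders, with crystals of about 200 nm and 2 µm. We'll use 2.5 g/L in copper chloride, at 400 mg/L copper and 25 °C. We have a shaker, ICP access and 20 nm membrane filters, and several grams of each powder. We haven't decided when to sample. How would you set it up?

Fine crystals slipping into the filtrate are the common fear, but your pores are a tenth the size of the smaller ones. The harder matter is recognising the endpoint when the test can remake the thing being tested. People tend to stop as soon as the curve first flattens. With fast binding followed by slower breakdown, that flat stretch may be the top of a hump.

Your powders may both transform, and at different speeds. One early sample could catch the first at its peak and the second on its way down. You would overestimate both capacities and mistake a difference in timing for an effect of size on equilibrium.

Near your conditions, ZIF-8 can take up copper within about 20 minutes and then release enough to finish 20–25% below its 30-minute value. It probably binds the metal weakly and loses its framework. This hasn't been seen consistently across laboratories, so test each powder separately.

Use 50 mg in 20 mL per tube, in triplicate, and filter promptly at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, 6 hours and 24 hours. Inspect the concentration curves for a rise after the minimum. Calculate uptake as the concentration drop times the volume, divided by the starting mass. Take diffraction patterns before and after, since a new phase would mean that the result describes the conversion product. Compare the powders only where each has several consecutive late values agreeing within error, and report their peaks separately.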